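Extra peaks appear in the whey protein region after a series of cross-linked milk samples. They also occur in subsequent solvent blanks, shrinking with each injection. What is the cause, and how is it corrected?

This is carryover, most likely of cross-linked casein. The polymers stick to a reversed-phase column and bleed off over later gradients, often where the whey proteins elute. Contaminated solvent would give roughly constant peaks.

Wash the column with the detector disconnected, using several rapid gradients from 20 to 90% acetonitrile with 0.1% TFA, at 50 to 60 °C if permitted. Cycling removes protein better than a long hold. If the peaks persist, try 10 to 20 column volumes of 70% isopropanol at reduced flow, and replace the guard.

To locate any remaining residue, run a gradient with the injector bypassed. Peaks implicate the column, while a clean trace points to the needle, seat or rotor seal, which needs cleaning or replacing.

To prevent a recurrence, hold samples for an hour in buffered 6 M guanidine hydrochloride with about 20 mM DTT, centrifuge, and inject less. Add a wash cycle to each run, and put cross-linked samples last, with blanks between them. Rerun affected samples once the blank is negligible against your lowest standard.

Since reduction does not break transglutaminase links, the polymers may also overlap whey peaks within their own run, inflating them or hiding a loss even when blanks are clean. If you need whey values from such samples, precipitate the casein at pH 4.6, measure undenatured whey protein in the supernatant, and check the monomer bands against an enzyme-free control by SDS-PAGE.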